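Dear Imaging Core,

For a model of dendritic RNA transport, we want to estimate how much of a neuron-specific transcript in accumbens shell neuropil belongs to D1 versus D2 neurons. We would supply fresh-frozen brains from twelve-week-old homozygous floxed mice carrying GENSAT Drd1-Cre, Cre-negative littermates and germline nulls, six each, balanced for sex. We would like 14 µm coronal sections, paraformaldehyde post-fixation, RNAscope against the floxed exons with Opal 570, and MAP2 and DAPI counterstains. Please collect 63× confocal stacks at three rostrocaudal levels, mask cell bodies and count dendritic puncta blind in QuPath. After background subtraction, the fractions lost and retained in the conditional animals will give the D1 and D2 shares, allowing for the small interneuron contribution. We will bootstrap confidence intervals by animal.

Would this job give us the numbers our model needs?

The subtraction assumes that Cre removes the transcript from essentially all D1 neurons and from no D2 neurons. Much of the surrounding measurement is well protected. Probing the floxed exons avoids counting truncated messages, germline nulls establish background, and neuronal specificity removes concern about glia. MAP2 restriction should exclude most afferent axonal RNA, although closely apposed axons may contribute slightly.

Those controls could all look clean while the assumption about Cre failed. GENSAT drivers are BAC transgenes whose coverage varies with founder line and region, and recombination efficiency also depends on the floxed locus. Any D1 neuron in the shell that escapes deletion has its puncta credited to D2 neurons. As a rough illustration, a true D1 share of 60 percent with 75 percent deletion would be reported as 45 percent, reversing the ranking. Conversely, transient developmental Cre expression in future D2 neurons would permanently delete the gene and inflate the D1 share. Cells expressing both receptors, which are more common in the shell than in dorsal striatum, blur the division further. Masking the cell bodies discards the evidence that could reveal these errors.

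Unnoticed germline recombination could also leave an apparently homozygous floxed animal carrying one deleted allele, although this depends on the breeding and genotyping. Compensation in the remaining neurons is possible too, but nothing stated suggests it. If either distorted the comparison, it would probably appear as a difference in D2 somatic signal between genotypes, so neither needs a separate experiment at the outset.

As written, the job would reliably measure Cre-dependent loss, but there is a substantial risk that this differs from the D1 share. One addition is warranted: on adjacent sections, probe the floxed exons together with Drd1 and Adora2a, and score shell cell bodies in conditional animals and littermates. Near-complete D1 loss with unchanged D2 signal would justify the proposed shares with reasonable confidence. Otherwise, the fractions should not enter the model uncorrected.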